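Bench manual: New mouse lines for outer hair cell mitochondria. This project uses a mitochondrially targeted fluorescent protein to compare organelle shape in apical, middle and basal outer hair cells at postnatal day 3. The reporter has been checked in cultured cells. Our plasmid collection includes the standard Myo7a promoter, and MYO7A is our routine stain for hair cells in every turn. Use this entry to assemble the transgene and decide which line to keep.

1. Do not use the standard Myo7a promoter here. It reproduces only the canonical isoform's pattern, so outer hair cell expression is weak apically, sporadic in the middle and essentially absent basally. Our stain also detects other isoforms, probably including one from a second start site.
2. Assemble CAG, a loxP-flanked stop cassette, the reporter and polyA, in that order. This removes the dependence on Myo7a, which adding insulators or introns would leave in place.
3. Cross to Gfi1-Cre or Atoh1-Cre, because both act before birth. Myo15-Cre and prestin drivers start too late to rely on at day 3.
4. Before substituting another promoter, such as a Pou4f3 element, identify its transcript and inspect its own reporter data. Protein staining cannot show what a fragment will do.
5. Image all three turns at day 3 with unchanged settings, because these drivers are conventional choices that still need checking. Score inner and outer hair cells separately for the fraction labeled and reporter intensity divided by MYO6, a stable reference along the cochlea.
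6. Keep a line only if outer hair cells are labeled in every turn. Bright inner hair cells can make an unusable line look successful.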